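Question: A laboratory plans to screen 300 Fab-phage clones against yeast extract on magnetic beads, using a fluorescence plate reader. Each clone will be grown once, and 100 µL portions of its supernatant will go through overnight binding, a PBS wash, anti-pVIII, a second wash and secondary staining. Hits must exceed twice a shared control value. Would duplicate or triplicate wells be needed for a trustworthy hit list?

Model answer: All replicates of a sample will inherit the same unmeasured concentration, and the readout counts retained material regardless of what holds it. Background that grows with concentration is then a bias, which repetition reproduces without reducing.

A culture rich in phage may leave many stuck to the beads, all available to anti-pVIII after the wash. Three wells could agree closely on a clone whose Fab binds nothing. The staining order should therefore be settled before the replicate number.

In cytometry of scFv-phage on tissue-extract beads, postponing the wash until after anti-pVIII can make background lower and less sensitive to titre, with binders still visible. The probable reason is that phage in solution mop up excess antibody. Whether this carries over to Fabs, yeast extract and a plate reader needs checking.

Spend the first triplicates on Fab-free phage spanning 10^8 to 10^10/mL, plus a known binder. Process one series as planned. To the other, add anti-pVIII at 1 µg/mL without removing anything, shake for an hour, and then wash. Choose the order with the most level, reproducible background that still shows the binder, and let its scatter decide between two wells and three.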